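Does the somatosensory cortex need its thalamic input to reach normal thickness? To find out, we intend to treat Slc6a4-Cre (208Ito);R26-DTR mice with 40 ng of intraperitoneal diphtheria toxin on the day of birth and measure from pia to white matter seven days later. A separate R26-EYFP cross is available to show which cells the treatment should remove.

Most people would equate the lesion with the day-seven reporter map. That assumes every population vulnerable at birth still fluoresces a week later. Layer 6 breaks the assumption, since its faint label disappears while ablation roughly halves its Tbr1-positive neurons. The candidates must therefore include everything labeled at either age.

Labeling does not guarantee loss, so each candidate needs counting. Equal-width cortical strips match the sampling, and toxin-treated Cre-negative controls match the exposure. Hence, percent remaining = 100 × ablated count / control count.

Calculate this for every candidate before blaming any thinning on the thalamus.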